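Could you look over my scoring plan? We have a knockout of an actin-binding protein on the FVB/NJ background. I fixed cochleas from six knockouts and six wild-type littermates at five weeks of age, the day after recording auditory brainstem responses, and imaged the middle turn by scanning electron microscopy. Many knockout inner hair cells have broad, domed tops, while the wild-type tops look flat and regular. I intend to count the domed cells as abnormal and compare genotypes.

Go ahead and count them as abnormal. A domed top becomes hard to interpret in older FVB/NJ mice, because the normal cuticular plate, the actin-rich platform under the hair bundle, can enlarge and grow a small knob by about four months. Judging those animals against young controls would inflate the damage count. Your mice were all five weeks old, and their littermates show the regular surface expected at that age, so your comparison is sound.

Code the images to hide genotype, and use the same viewing angle and stretch of the middle turn throughout. Write down what counts as domed, taking the wild-type surfaces as normal. For each mouse, divide the number of domed cells by the number of inner hair cells examined. Then compare the six knockout fractions with the six wild-type fractions.

Keep a separate tally of fused or disarrayed bundles, since plate shape and hearing need not go together. You can plot each fraction against the loss of response amplitude at the frequency corresponding to your imaged region.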